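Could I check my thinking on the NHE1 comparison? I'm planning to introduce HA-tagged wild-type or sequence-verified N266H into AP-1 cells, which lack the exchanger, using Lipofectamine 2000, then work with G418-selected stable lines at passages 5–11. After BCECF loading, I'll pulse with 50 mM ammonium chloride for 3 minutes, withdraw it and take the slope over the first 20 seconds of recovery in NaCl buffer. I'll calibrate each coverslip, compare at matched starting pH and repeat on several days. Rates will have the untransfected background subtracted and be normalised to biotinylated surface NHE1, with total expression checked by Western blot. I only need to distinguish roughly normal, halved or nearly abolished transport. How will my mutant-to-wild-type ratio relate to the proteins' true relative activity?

The main thing I'd weigh is whether selection and passaging could leave your lines with different pH regulation regardless of the mutation. Stable lines do drift, but AP-1 cells have very little sodium-dependent recovery in nominally bicarbonate-free buffer, so there is little background for that drift to act on. Changes in NHE1 abundance are the likeliest difference, and your surface normalisation addresses those. Per-coverslip calibration and matched starting pH cover dye response and the exchanger's steep dependence on internal protons.

Buffering capacity is the remaining route, since proton flux equals your slope multiplied by that capacity. It would have to differ about twofold to make normal transport look halved, and far more to mimic near abolition. In lines from the same parent at the same pH, I'd roughly expect differences of 10–20%. Your ammonium pulses already provide an estimate if you want to check.

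A fast wild-type recovery could also begin to flatten within 20 seconds, understating its initial rate and nudging the ratio upwards. That should be modest unless the traces visibly bend, in which case you can fit a shorter, common pH interval.

Your ratio should therefore be a good approximation of relative transport per surface exchanger at the tested pH, and comfortably adequate for your three categories. Values near 1, near 0.5 and near zero can be read as roughly normal, halved and nearly abolished. Background-level recovery with ample surface N266H would indicate a transport defect in the protein itself. I'd go ahead as planned.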